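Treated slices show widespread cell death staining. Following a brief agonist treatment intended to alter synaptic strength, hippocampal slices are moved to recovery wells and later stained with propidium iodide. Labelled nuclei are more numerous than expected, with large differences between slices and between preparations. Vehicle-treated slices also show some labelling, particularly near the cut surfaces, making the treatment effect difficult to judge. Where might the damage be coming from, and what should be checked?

My best bet is that cutting and handling damage sets a variable background, with agonist toxicity on top. Dead cells in the outer 30 to 50 µm of an acute slice are normal, so take confocal stacks and count labelled nuclei as a fraction of all nuclei at a fixed depth below that.

To separate the causes, stain sister slices from one animal: straight after initial recovery, left in the holding chamber throughout, vehicle treated with all the transfers, and agonist treated with and without antagonist (50 µM D-AP5 for NMDA).

Deep labelling from the outset implicates slicing. Use a fresh blade, a slow advance and, for adults, a protective sucrose or NMDG solution.

Extra labelling in vehicle slices points to the wells or transfers. Small, unbubbled wells quickly lose oxygen and turn alkaline, so hold slices on mesh in continuously carbogenated ACSF and move them with a wide-bore pipette.

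Labelling that the antagonist prevents means excitotoxicity, often from agonist carried into the wells. Add two large rinses and time each slice individually. For NMDA, start at 20 µM for 3 minutes with normal magnesium. Even that can injure adult neurons, probably because NMDA lingers in the tissue, so try making the first rinse 5 minutes in 100 µM APV, for vehicle slices too. Check whether labelling falls, and reduce the NMDA if death persists.

Finally, apply propidium iodide to live slices for a fixed time and wash before fixing, because fixation lets it into healthy cells. If the background stays high, use field recordings to check viability.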